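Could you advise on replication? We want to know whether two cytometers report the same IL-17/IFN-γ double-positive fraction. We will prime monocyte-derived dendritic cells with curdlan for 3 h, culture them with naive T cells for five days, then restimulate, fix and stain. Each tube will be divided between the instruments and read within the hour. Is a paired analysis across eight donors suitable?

Dye deterioration often troubles such comparisons, but reading within the hour takes care of it. I also noticed that your responders join their instructing cells early, which can let them commit before a slow signal appears. With curdlan, 3 h of priming gives mainly IFN-γ-positive TH17 cells and 48 h gives mainly negative ones, probably because TGF-β activation lags. A claim about what curdlan induces would need both times and a test with added active TGF-β1.

To distort your comparison, though, that effect would have to differ between the instruments, and both receive the same fixed sample. Whatever priming does is already present in both halves.

Keep your timetable and paired design. Compensate each cytometer, apply the same gating strategy, and plot each donor's difference against the pair's mean. Report the average difference with its confidence interval.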